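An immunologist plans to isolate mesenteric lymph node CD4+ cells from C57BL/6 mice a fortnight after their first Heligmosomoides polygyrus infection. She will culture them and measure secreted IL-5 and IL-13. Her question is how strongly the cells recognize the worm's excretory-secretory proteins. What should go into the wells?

Stimulation with anti-CD3/CD28 is a problem when growing ST2+ tissue-resident-like cells from such mice, a job for IL-2 plus IL-33. Her question, however, concerns antigen recognition. Recall cytokines arise when T cell receptors meet parasite peptides on MHC class II, so the wells need antigen and something to present it. A response to IL-33 would reveal nothing about specificity. She should therefore run the usual recall assay with worm proteins and antigen-presenting cells, subtract the no-antigen background, and compare the result with that of uninfected donors.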